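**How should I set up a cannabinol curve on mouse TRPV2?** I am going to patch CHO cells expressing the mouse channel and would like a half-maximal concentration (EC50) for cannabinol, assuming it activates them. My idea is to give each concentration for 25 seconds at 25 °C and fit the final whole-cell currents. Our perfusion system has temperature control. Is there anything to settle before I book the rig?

**Best answer.** Find out first whether 25 seconds is long enough. With another cannabinoid, C16, rat TRPV2 currents in HEK293T cells become much larger after heating, but are nowhere near level after minutes at 25 °C. There, one heat ramp followed by recording at 42 °C makes an apparent EC50 obtainable. Whether your combination shares that slowness is unsettled, but if it does, you would be fitting unfinished responses.

Start by comparing responses with and without a priming ramp from 25 to about 60 °C at 5 °C/s, delivered at −70 mV without drug. Keep the ramp only if it enlarges them. Change coverslips after each heated cell, since neighbors can get heated too.

Next, in a few cells prepared your chosen way, apply a low concentration and your highest for two to three minutes each at 25 °C, with a vehicle control. If both give measurable plateaus within 25 seconds, keep your schedule.

If either is tiny or keeps climbing, try 42 °C with identically heated controls. Use that temperature if you get measurable plateaus on a steady baseline, subtracting the baseline before fitting. If the currents still climb, check compound delivery and report responses at a fixed time instead of a steady-state EC50.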